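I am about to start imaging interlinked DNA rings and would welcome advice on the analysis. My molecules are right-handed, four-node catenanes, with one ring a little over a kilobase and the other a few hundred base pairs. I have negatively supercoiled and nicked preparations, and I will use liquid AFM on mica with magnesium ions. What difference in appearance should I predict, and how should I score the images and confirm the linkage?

Provisionally, predict more bunched crossings in the nicked preparation. The familiar picture of compact supercoiled DNA leaves out both the surface and the link.

Deal with the surface first. Deposit an unlinked plasmid in its nicked and supercoiled forms using your own buffer, and count self-crossings. The sum ΔTw + Wr must still equal ΔLk in the closed form, but adsorption can convert writhe to twist. With magnesium, expect well over half of the plectonemic crossings to vanish. Nickel keeps more of them, at the cost of harder tracing.

Now consider the link. Right-handed catenation favors positive writhe in your larger ring. When nicked, that ring can curl into a positive loop inside the smaller one, drawing the crossings together. Negative supercoiling hinders this. If your controls show few plectonemes, keep the prediction, and never take an open catenane as proof of relaxation. This explanation is not independently confirmed, and support for the reversal is limited to one geometry like yours. Test afresh if you change handedness, use much bigger rings or strengthen surface binding.

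Score appearance on all molecules, including those you cannot follow, or you will lose the clusters. Use the number of crossing regions and their outgoing branches to sort them into open, bow-tie, taut, clustered and unclassified groups.

Confirm linkage separately, on examples with distinct crossings. Scan at 0.5–1 nm per pixel and accept lengths within about 7% of the predicted contour. Take a height profile along each duplex through every crossing. The broader profile at half maximum identifies the overpassing duplex. Score confidence as 1 − (smaller width / larger width), treating anything below about 0.26 as suspect until you have calibrated against crossings labeled by hand. Your per-crossing accuracy raised to the fourth power estimates the chance of four correct calls, which is only about 40% at 80% accuracy. Always invert the least certain crossing to see whether the assigned topology holds.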